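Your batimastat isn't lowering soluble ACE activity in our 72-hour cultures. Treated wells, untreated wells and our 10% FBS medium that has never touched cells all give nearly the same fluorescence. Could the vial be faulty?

The vial is probably fine. FBS contains active bovine ACE, and your matching cell-free reading suggests that background is hiding any cellular signal. Batimastat blocks ACE shedding, so it won't remove enzyme already in the serum.

- Assay unused medium with 1 to 10 µM lisinopril. A large drop confirms serum ACE. Otherwise, check for medium fluorescence, other peptidases or detector saturation.
- Wash the cells and collect for 6 to 24 hours in serum-free, phenol red-free medium, with 5 to 10 µM batimastat or vehicle. Read initial rates and subtract matched medium blanks.
- If untreated wells still match the blank, concentrate the medium and check lysates for ACE expression.

Suspect the vial only if release is clearly above background and another inhibitor, such as marimastat, lowers it while batimastat doesn't.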